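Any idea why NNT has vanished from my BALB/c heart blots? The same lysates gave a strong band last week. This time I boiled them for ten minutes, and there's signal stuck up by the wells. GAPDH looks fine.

Boiling is almost certainly the cause. NNT is a very hydrophobic inner mitochondrial membrane protein, and at high temperatures it forms aggregates that barely enter the gel, even in SDS. GAPDH is soluble, so it survives the same treatment.

1. Go back to unboiled lysate, since the aggregation is rarely reversible.
2. Add sample buffer to a final 2% SDS with 50 to 100 mM fresh DTT, and incubate at 37°C for 20 to 30 minutes, or simply repeat last week's treatment.
3. Spin for five minutes at room temperature and load 10 to 20 µg on an 8% or gradient gel.
4. Run a boiled aliquot alongside, leaving the stacking gel on for transfer. A band at about 110 kDa in the gently warmed lane, with signal by the well in the boiled lane, confirms the explanation.

If you boiled everything, you can try adding urea to 6 to 8 M at room temperature, but fresh lysate from frozen heart is a better use of your time. Make fresh lysate too if the unboiled sample sticks in the well, as repeated freezing and thawing can also cause aggregation, and store it in single-use aliquots.

Keep the gentle treatment if you probe these samples for respiratory chain subunits, because MTCO1 disappears on boiling in the same way.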